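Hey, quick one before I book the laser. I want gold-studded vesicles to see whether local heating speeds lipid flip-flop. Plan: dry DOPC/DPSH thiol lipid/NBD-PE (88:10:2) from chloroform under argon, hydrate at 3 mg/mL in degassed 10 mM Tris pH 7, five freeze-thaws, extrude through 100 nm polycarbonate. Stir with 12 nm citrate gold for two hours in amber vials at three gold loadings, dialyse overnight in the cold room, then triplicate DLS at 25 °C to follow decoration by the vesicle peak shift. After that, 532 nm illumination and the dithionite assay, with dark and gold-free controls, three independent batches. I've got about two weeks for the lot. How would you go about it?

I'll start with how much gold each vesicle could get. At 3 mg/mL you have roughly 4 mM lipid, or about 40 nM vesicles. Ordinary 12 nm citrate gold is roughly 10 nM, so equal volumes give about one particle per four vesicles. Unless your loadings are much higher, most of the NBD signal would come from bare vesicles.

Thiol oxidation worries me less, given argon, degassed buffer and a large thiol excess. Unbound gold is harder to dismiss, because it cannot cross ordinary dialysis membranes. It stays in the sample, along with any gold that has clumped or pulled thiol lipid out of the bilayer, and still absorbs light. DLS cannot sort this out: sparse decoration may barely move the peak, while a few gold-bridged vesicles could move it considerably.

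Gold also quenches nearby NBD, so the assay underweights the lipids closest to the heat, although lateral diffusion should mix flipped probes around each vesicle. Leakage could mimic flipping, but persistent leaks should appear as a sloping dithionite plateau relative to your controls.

Would adding more gold cure the bare vesicles, though? Only if particles can touch the membrane, since the bond to sulfur forms on contact. DPSH carries a negatively charged phosphate, NBD-PE adds more negative charge, and zwitterionic DOPC cancels none of it. Citrate gold is also negative. The low salt that keeps the particles apart from each other should therefore keep them away from your vesicles too. I'd expect mostly free gold at every loading, so a null result would say nothing about local heating, and a positive one could just be a warmer cuvette.

I would turn that repulsion into attraction by replacing some DOPC with cationic DOTAP, giving roughly 63:25:10:2 DOPC/DOTAP/DPSH/NBD-PE for samples and controls alike. Stir with gold for two hours as planned and keep the highest loading that stays dispersed. Before booking, check on one batch that the bare vesicles have a positive zeta potential in your Tris, and that adding gold lowers it and raises the Z-average without a separate gold or aggregate peak.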